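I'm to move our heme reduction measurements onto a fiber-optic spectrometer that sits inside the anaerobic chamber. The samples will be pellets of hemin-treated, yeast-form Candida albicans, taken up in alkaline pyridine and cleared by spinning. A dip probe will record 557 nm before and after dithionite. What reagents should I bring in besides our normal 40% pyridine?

I need a weaker extractant. With these cells, 40% pyridine sends the ferrous signal upward over time, and a probe will record that inflated value just as a cuvette would. Extraction at 10–20% gives a reasonably flat trace. So I'll bring in fresh, deoxygenated 10% pyridine in 0.2 M NaOH, with no ferricyanide in either bottle. Each pellet gets 600 µL for 1–2 minutes, followed by a hard spin. To 500 µL of supernatant I'll add 125 µL of phosphate-buffered saline and 375 µL of 40% reagent, reaching 20%, and then dip the probe.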